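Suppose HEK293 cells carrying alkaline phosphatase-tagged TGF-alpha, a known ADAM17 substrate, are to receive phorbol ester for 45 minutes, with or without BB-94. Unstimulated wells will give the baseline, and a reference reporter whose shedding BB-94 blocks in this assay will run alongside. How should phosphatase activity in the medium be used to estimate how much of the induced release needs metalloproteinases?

Medium activity is baseline release plus induced shedding. Subtracting the corresponding unstimulated wells leaves induced signals V with vehicle and D with drug, so the inhibited fraction is 1 − D/V.

A small drug effect can conceal an ADAM17 contribution to days-long FAS release from resting human vascular smooth muscle cells, where knockdown lowers what inhibitors barely touch. Here, however, a known substrate is shed acutely after phorbol, and the reference verifies drug activity. Use 1 − D/V as your estimate of metalloproteinase dependence, without adding knockdown.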